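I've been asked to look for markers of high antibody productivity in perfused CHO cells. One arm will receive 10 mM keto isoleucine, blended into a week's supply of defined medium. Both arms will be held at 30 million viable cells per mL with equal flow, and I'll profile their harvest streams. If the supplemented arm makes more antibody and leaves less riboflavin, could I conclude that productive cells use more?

Most people would ask whether there are simply more cells, but density is held equal. What bothers me is reading biology from a liquid whose ingredients have had days to act on each other. Whatever decays in that time is missing at the end, regardless of what the cells do. I remember that arginine dwindles in mouse blood waiting on ice, probably through enzyme action, so that the tube misrepresents the mouse.

My harvest could similarly misrepresent the culture. Only one feed contains the keto acid, so a loss there would track productivity and give me a false marker.

Keto isoleucine can indeed deplete riboflavin before feeding begins, by around two thirds at this dose, although the evidence is thin and the chemistry unresolved. Thiamine forms adducts without appreciably falling, so it can't vouch for other vitamins. I'll assay riboflavin in each finished feed with a labeled standard, fresh and through the week, and incubate cell-free portions under reactor conditions. I'll claim greater use only if it remains after applying each arm's own inlet value and subtracting chemical loss.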